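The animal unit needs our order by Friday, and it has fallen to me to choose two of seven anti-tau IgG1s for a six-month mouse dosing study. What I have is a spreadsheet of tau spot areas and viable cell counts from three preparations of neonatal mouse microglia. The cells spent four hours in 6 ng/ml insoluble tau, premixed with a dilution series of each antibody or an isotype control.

Before committing any mice, I must decide which end of this spreadsheet is the good end. My instinct says that more tau inside means better capture. But the cells were digesting throughout the exposure, and Fcγ receptor engagement promotes that digestion. I should expect a useful IgG1 to cut staining by roughly half. Complexes that miss the receptor apparently still enter and pile up, reaching perhaps twice control. Taking the two brightest could spend six months on our weakest clearers.

I will convert the data to above-background spot area per viable cell, divide by the dose-matched isotype within each preparation, and call that R. My shortlist will be the antibodies with consistently large 1 − R.

Dim cells could also reflect blocked entry or a hidden epitope. Before dosing begins, I want to see tau rebound under anti-CD16/CD32, added 1.5 hours ahead, and pHrodo-labelled antibody reach acidic compartments, with a tau-free comparison. This reasoning rests on few antibodies in one culture system, so my recommendation cannot promise benefit in animals.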